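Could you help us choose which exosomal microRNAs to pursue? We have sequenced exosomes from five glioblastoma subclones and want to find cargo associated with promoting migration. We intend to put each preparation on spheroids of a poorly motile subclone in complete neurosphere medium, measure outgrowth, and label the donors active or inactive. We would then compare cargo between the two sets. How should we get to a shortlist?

A quick shortlist could rest on donors wrongly labelled inactive. Your recipients already have their own exosomes and abundant growth factors, which may hide a response to more. Secure the labels before comparing cargo.

1. Find a GW4869 dose that reduces the recipients' vesicle output per cell without harming viability over the assay. Try 10–20 µM.
2. Test each preparation against plain liposomes, both under continuous GW4869 and in matched DMSO. Use exosomes from untreated donors at 10 µg/mL protein, at plating and every 48 hours.
3. Include the same amount of the recipients' own exosomes under inhibition.
4. Record outgrowth daily for up to seven days, relative to starting area. Score each donor as outgrowth with inhibitor and exosomes minus outgrowth with inhibitor and liposomes, across independent experiments.

Relate cargo to those rescue scores, favouring donors that outperform the recipients' own vesicles. Your candidates will concern migration under reduced secretion and will need functional testing. The assay has limited support, so if the drug slows cells and nothing rescues them, check with RAB27A knockdown before discarding donors.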